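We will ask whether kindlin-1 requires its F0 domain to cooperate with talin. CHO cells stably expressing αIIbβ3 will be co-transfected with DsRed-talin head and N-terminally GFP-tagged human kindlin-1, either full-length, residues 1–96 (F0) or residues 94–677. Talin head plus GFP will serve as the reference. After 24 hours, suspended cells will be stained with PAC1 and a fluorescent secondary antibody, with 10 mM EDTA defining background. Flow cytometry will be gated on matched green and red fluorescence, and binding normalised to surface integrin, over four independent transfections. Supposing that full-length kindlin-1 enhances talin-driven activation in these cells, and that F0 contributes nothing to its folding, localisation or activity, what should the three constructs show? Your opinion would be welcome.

PAC1 binding was developed as a platelet assay and relies on surface αIIbβ3 changing conformation in response to cytoplasmic activators. These CHO cells supply that integrin, talin head supplies the activator, and the stated enhancement by full-length kindlin-1 means there is room to detect cooperation.

Terminal GFP tagging, in turn, relies on the tagged end lying clear of essential surfaces. Deleting F0 places GFP beside F1, where it might obstruct the remaining protein. To change the result, it would have to substantially impair integrin binding or membrane association. However, the integrin tail binds the C-terminal F3 domain, while membrane contact involves the PH domain and a long, flexible F1 loop. The cut falls near a domain boundary, and GFP occupies roughly the place of another folded domain. Serious obstruction is therefore unlikely. Unequal expression could also imitate a defect, but matched fluorescence gates and normalisation to surface integrin largely remove that concern.

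Under the stated suppositions, full-length kindlin-1 and residues 94–677 should both raise normalised PAC1 binding above talin head plus GFP, by about the same amount. F0 alone should remain at the reference level, which is itself above the EDTA background.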